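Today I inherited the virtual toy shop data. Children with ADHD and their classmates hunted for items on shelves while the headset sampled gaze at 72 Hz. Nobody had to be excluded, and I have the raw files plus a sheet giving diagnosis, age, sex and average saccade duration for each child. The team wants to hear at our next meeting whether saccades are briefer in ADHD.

A saccade at this rate is only about four samples long, so a momentary dropout can shorten it. Uneven tracking could thus create a group difference, even with nobody excluded and most children losing under 1%.

I'll calculate everyone's percentage of invalid samples and report `duration ~ group + age + sex` both with and without that continuous covariate, giving confidence intervals. It belongs there even if hyperactivity causes the dropouts, because clipped saccades are recording errors. Should the difference vanish, I'll say we can't tell it apart from tracking quality.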